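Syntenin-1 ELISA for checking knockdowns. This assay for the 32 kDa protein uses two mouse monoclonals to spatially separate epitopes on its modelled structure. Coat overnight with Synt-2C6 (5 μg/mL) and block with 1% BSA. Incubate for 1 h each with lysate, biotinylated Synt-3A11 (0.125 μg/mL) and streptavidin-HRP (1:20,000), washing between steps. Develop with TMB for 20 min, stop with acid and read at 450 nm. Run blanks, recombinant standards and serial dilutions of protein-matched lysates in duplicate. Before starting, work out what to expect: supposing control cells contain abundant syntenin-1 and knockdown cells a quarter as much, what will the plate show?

Colour develops only where syntenin-1 bridges the two antibodies. Their epitopes are separate, so captured protein can still bind the detector, and signal will rise with concentration until it reaches a plateau.

With an abundant target, could excess antigen lower the control signal and disguise the knockdown? That hook effect requires free antigen to soak up the detection antibody, and here unbound lysate is washed away before the detector is added. The strongest lysates may simply saturate and look alike, but the dilution series brings them into the working range. Interpolate those wells on the standard curve and multiply by the dilution factor.

Expect nearly colourless blanks and graded blue in the standards and lysates, turning yellow with acid. Below saturation, knockdown wells will be paler than matching controls, with about a quarter of the blank-subtracted absorbance where the response is linear. The curves will be displaced fourfold, so knockdown lysate at 1:10 will match control at 1:40. Calculated syntenin-1 will be about 25% of control, a 75% knockdown.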